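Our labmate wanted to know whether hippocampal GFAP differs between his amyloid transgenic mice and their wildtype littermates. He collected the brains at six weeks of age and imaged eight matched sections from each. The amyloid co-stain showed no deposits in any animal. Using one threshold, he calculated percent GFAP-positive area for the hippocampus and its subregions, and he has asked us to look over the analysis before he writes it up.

Total GFAP coverage is the standard measure, and its weakness is that it merges local gains with losses elsewhere. In plaque-bearing tissue, astrocytes may cluster at deposits while others lose GFAP, so the total can fall below wildtype despite focal gliosis. Reports of this are mixed, so with such tissue one checks by size-filtering the same mask and comparing clustered and total coverage by subregion.

These mice, however, are six weeks old and have no deposits. There are no plaques for astrocytes to gather around, and a size filter would probably add little beyond picking out normal cells that happen to touch. His choice of total coverage is appropriate, and he can finish in the ordinary way.

1. Confirm that the eight sections represent comparable levels of the hippocampus in all animals and were imaged with the same settings.
2. Keep the outlines consistent for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
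3. Apply the one fixed threshold to the calibrated 8-bit images.
4. Lay the masks over the originals to make sure that they follow astrocytes and exclude background.
5. Record the positive area and the region area within every outline.
6. Pool each mouse's sections, using coverage (%) = 100 × Σ positive area / Σ region area, to get one value per animal and region.
7. Compare genotypes with the mouse as the unit, accounting for litter and for the number of regions tested.
8. Rerun the measurement with slightly higher and lower thresholds to see that the conclusion holds.

He can then report the result as a comparison of GFAP coverage before plaque deposition, whichever way it comes out. The analysis needs no additional measure.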